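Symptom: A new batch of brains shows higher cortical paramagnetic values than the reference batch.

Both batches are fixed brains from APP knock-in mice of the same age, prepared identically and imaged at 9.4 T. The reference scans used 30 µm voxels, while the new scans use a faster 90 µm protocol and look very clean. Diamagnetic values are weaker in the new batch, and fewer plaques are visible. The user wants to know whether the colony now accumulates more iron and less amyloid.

Likely cause: The components moved in opposite directions just as voxel width tripled. DECOMPOSE-QSM can produce this pattern in unchanged cortex, because coarsening raises mean paramagnetic susceptibility (PCS) while reducing diamagnetic magnitude (|DCS|). Do not dismiss resolution on the assumption that cancellation would lower both. At 90 µm, also expect to lose over half the apparent plaque loading and nearly all individual detections, however clean the images look.

Remedy: Denoise the complex reference data and crop its k-space to 60 and 90 µm, preserving the field of view. Reconstruct each version afresh through unwrapping, background removal, per-echo inversion and decomposition, with kernels fixed in physical units. Downsampling existing maps will not reproduce the bias. In matched, vessel-free cortex, graph PCS, |DCS| and |DCS|/(|DCS|+PCS) by voxel size, then compare the batches at 90 µm.

Interpretation: If the gap closes, the protocol change is enough to explain it. If it persists, stain for ferritin and amyloid, since neither component is specific. Evidence on the size of this bias is limited, so rely on your own curves.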